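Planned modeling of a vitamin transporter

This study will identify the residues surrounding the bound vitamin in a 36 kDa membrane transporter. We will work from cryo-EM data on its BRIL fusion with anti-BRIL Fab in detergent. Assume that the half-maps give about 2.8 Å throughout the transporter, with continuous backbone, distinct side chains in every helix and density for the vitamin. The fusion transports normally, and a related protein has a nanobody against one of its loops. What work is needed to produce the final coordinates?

We will build directly into the BRIL-fusion map. A change of construct is warranted when a fusion resolves BRIL but leaves the target too blurred to model, as happens with human MTCH2. In that situation, a relative's nanobody-binding loop, combined with the nanobody, NabFab and an anti-Fab nanobody, is the default next step. Here the 2.8 Å detail lies in the transporter itself. Neither movement against BRIL nor movement within the transporter is obscuring the features we need, so the relative's nanobody has no part in this study.

The analysis will proceed as follows.

1. We will sharpen the map for building and keep the unsharpened map and half-maps for deposition.
2. We will dock a predicted transporter model and known coordinates for BRIL and the Fab as rigid bodies.
3. We will rebuild the transporter residue by residue, using the large aromatic side chains to set the register of each helix. Numbering will follow the native protein, with BRIL labeled separately.
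4. We will generate geometric restraints for the vitamin and fit it into the pocket density.
5. We will alternate real-space refinement with manual adjustment until the fit and geometry stop improving.
6. We will calculate the usual statistics, including clash score, Ramachandran and rotamer distributions, and map-to-model Fourier shell correlation.
7. We will list every residue with a non-hydrogen atom within 4 Å of the vitamin, and assign hydrogen bonds from distance and geometry.

The main figure will show the vitamin and those residues within their density. We will begin building from the current construct's data and deposit the resulting coordinates, with the maps, as the study's final structure.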